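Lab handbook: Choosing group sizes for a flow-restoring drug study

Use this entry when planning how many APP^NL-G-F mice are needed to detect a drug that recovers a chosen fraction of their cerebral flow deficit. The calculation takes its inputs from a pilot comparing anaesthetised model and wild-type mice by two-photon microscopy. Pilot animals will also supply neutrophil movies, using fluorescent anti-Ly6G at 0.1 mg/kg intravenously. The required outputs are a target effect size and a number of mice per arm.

The customary pilot labels every mouse and then measures flow, which can understate the deficit on which the whole calculation rests. This dose boosts cerebral flow in anaesthetised APP^NL-G-F mice, but no boost is detected in wild-types.

1. Take resting flow before the antibody goes in, or use antibody-free animals. These values describe mice that the label has not partly treated.
2. Check the label in our own model mice, because outcomes vary from lab to lab. Give one subset anti-Ly6G and another an equal volume of vehicle, and follow each from baseline through a standard session. Extra gain in the antibody subset means that labelling shifts the readout.
3. Subtract mean model flow from mean wild-type flow, using step 1 values only. Post-injection values could leave too little apparent room for recovery.
4. Multiply that deficit by the fraction the drug should restore. This gives the target effect in flow units.
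5. Enter that target and the step 1 variability into the power calculation, and order mice on that basis.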